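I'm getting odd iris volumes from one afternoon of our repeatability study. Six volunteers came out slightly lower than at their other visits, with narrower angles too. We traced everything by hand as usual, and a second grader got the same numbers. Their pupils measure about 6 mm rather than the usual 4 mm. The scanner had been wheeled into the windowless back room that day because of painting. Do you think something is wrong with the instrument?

No, the instrument is very likely fine. The back room was almost certainly darker, which would explain the 6 mm pupils. As the pupil widens, the iris loses fluid and thickens peripherally, giving slightly lower volumes and narrower angles, just as you found.

For reassurance, compare corneal thickness and spur-to-spur distance across visits, since neither should change with lighting. Only if those have shifted would I request a calibration check after the move.

Rescan the six under your usual lighting, or leave that session out of the main repeatability estimate and report why, because it would make the method look noisier than it is. From now on, record lux at the chin rest, allow the same few minutes of adaptation, and check pupil size before each volunteer leaves.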